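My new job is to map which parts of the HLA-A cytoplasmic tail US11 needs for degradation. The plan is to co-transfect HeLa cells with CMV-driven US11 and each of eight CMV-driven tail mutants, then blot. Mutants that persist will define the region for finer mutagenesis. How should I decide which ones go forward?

My map depends on those survivors being truly resistant. In this system, CMV-driven HLA-A can persist even with US11 bound, so I could end up pursuing irrelevant residues. I'll test mutants and wild type at full, one-fifth and one-twentieth doses, with and without fixed US11, keeping total DNA equal. Then I'll score loss at the lowest level I can quantify reliably. I will advance a mutant only if it still persists after expression per cell has dropped, wild type is degraded alongside it, and a chase shows no US11-dependent turnover.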